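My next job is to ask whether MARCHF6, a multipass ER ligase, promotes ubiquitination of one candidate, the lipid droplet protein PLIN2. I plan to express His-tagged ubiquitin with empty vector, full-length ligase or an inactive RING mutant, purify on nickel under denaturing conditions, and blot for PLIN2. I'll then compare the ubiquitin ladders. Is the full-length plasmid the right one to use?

I would want short cytosolic fragments too if I were fusing a membrane ligase to UBE2M to tag its partners with NEDD8. In that setting, AMFR's long RING-deleted fusion labels poorly and its short CUE-containing fusions do better. But my assay involves no such fusion. It reads the ligase's own ubiquitin transfer, so I want its RING and membrane region intact. I'll use full-length MARCHF6 as planned and compare the PLIN2 ladder with those in the vector and inactive-mutant lanes.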